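When you measure growth or batch time in a complex medium, the result can reflect an iron shortage rather than the organism's capability. This happens with *Clostridium ljungdahlii* in standard yeast extract, tryptone and fructose medium (YTF). Metabolic rate stops rising while fructose remains, and growth slows. The pattern is reproducible, the pH falls and all the sugar is eventually used, so it is easy to accept the slow batch as normal or blame acidification.

The plateau occurs because the medium supplies too little available iron. Adding iron(II) prolongs the exponential rise and finishes the batch sooner. Fully supplemented cultures reach an OD of about 2, against a little over 1 in plain YTF. Iron is a likely but not established reason for that extra biomass, and growing both side by side will settle it.

For this organism in YTF with 5 g/L fructose, add 20 µM iron(II), as 8 mg/L ammonium iron(II) sulfate hexahydrate. This roughly halves batch time and removes the plateau completely, whereas 5 or 10 µM only shortens it.

To check your own culture, follow metabolic rate, ideally as CO₂ transfer rate, and treat a sustained plateau with sugar remaining as a reason to test for another limitation. A brief early dip occurs in YTF even with enough iron. Split one actively growing preculture into duplicate cultures with and without 20 µM iron(II), and measure OD, pH and sugar regularly until the batches finish. An earlier finish or higher OD with iron points to an iron shortage, which you can confirm with iron(II) chloride. If nothing changes and the plateau persists, iron alone is not the limit, so test buffering, product inhibition and other nutrients.

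The dose holds for strain DSM 13528 in nitrogen-ventilated shake flasks at 37°C without pH control. More fructose probably needs more iron, so if the plateau returns, first try about 5 µM extra per additional g/L. Check first with your own ingredient lots, and don't assume that the dose carries over to other strains or organisms, sealed bottles, pH-controlled reactors, growth on gas or media with added trace metals.

Plain YTF is still adequate for growing an inoculum to about OD 1, and it is the right choice when you want to reproduce or describe performance in that recipe. When the rate rises exponentially and drops sharply as the sugar runs out, ordinary carbon exhaustion is the right reading. But if the rate levels off with sugar remaining, test added iron before blaming acid or reporting that growth as the organism's limit.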